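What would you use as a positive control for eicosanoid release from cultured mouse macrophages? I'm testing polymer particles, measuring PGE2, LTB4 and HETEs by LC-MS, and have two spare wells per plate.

I'd use A23187 in one well and zymosan in the other. Ionophore shows what the cells can make rapidly, while zymosan shows whether they can respond to a particle.

- Give A23187 at 2.5 µM for the final 15 to 30 minutes at 37°C, in serum-free medium or HBSS containing calcium and magnesium. This is usually your better control for LTB4 and 5-HETE.

- Give serum-opsonised, washed zymosan at 100 to 200 µg/mL for 2 to 4 hours, ideally matching your particle exposure. Vortex it well, because it clumps and settles. Expect PGE2, with a more variable leukotriene response.

If your exposures run overnight, replace zymosan with 100 ng/mL LPS, which is dependable for COX-2-driven PGE2 but poor for LTB4. I'm assuming you already have vehicle wells.

Resident peritoneal macrophages respond strongly, whereas marrow-derived and RAW 264.7 cells often make little LTB4. Try the controls on one plate first, and use 5-HETE as supporting evidence of 5-lipoxygenase activity. If ionophore is weak in marrow-derived cells, 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours in PBS with 1 mM calcium chloride can give more COX and LOX products. This varies between labs, so check it against ionophore and uninoculated broth.

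About a million cells in 0.5 to 1 mL is a reasonable start. Stop with two volumes of cold methanol containing deuterated standards.

Test the particles for endotoxin, which can produce a convincing PGE2 response by itself. Also incubate them with an analyte mix in a cell-free tube, because polymers can adsorb these lipids and hide real release.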